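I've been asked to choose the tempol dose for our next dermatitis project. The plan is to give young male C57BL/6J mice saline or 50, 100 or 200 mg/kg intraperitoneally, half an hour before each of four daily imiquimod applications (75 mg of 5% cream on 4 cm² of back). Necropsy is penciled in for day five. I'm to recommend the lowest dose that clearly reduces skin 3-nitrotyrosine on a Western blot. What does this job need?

Each lane records the state of the skin when it was frozen, so it reflects both the dose and the time since dosing. At 200 mg/kg in this model, tempol lowers the signal within 30 minutes, and the signal is back at diseased levels by 24 hours. Daily treatment still reduces macrophage influx and discomfort behaviors. A day-five blot could therefore make me reject a useful dose.

I'll move collection to day four, about 30 minutes after the last injection. Saline mice get the same schedule. I'll stagger injections and rotate through the groups, because working from lowest dose to highest after injecting everyone together would mix up dose with delay. Time since cream must match too, and every sample gets snap-frozen at once.

I'll homogenize in 50 mM Tris pH 6.8, 10% glycerol and 2% SDS plus protease and phosphatase inhibitors, load 50 µg, and transfer to PVDF. After blocking in 5% skimmed milk, I'll apply clone 39B6 at 1:500 overnight at 4°C, then anti-mouse IgG at 1:2000, and develop by chemiluminescence. Each mouse's value is whole-lane intensity divided by GAPDH, which I'll express relative to the saline mean.

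The time course isn't established for 50 or 100 mg/kg, so I'll try 30 minutes first and keep 200 mg/kg as my reference. I'll also run healthy skin and a duplicate membrane without primary, since the secondary detects the mouse's own IgG. If disease gives no rise, the assay or model needs fixing. If group differences survive without primary, I need a non-mouse antibody. If a lower dose shows no fall, I'll try another interval or assay before calling it inactive.

I'll rebook necropsy for day four and put forward the lowest dose that clearly lowers specific signal against its time-matched saline group, stating the interval with my recommendation.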